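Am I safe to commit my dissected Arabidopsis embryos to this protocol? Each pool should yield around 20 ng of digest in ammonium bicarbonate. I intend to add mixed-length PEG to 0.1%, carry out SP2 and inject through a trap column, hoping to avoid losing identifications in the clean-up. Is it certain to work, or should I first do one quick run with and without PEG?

A quick win over plain SP2 could pass off partial recovery as a net gain, because plain SP2 itself loses identifications. You also need unprocessed digest as a reference.

Your plan is sound: with nanogram Arabidopsis samples and a trap, expect mixed PEG to beat both. Confirm that on your system using spare 20 ng aliquots, either left unprocessed or cleaned with 0, 0.01 or 0.1% PEG. Hold the vial additive constant and look for higher counts and signal without peak broadening. Then commit the embryos at the lowest fully effective dose.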